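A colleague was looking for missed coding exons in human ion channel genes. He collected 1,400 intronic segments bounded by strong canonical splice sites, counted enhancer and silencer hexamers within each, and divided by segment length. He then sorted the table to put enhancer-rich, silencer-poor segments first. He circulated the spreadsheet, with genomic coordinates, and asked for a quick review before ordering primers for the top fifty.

The ranking should be redone with each segment compared against its own flanks. Real exons tend to carry more enhancers and fewer silencers than the adjacent introns, whereas most pseudo-exons blend in. The present table cannot tell a silencer-poor exon from an arbitrary piece of a silencer-poor intron. Expect a clear gain for silencers and a smaller one for enhancers.

Run these steps for each list, preferably using hexamers combined from several sources.

1. Extract the segment's sense strand and remove 3 nucleotides from each end.
2. Extract intronic positions −120 to −21 upstream and +7 to +106 downstream, avoiding the biased composition of the splice signals. Flag segments under 46 nucleotides and flanking introns under 126, where performance is untested.
3. Scan the three pieces individually and mark every base within a match, counting it only once.
4. Calculate the marked fraction of the segment, De, and of both flanks together, Di.
5. Report (De − Di) / max(De, Di), entering zero when neither has matches.

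For illustration, silencer coverage of 0.10 scores zero against flanks of 0.10, but −0.5 against flanks of 0.20. His spreadsheet treats those cases as equal.

Next, check the code on controls. Annotated exons should average roughly +0.25 for enhancers and −0.4 for silencers, and repeat-free pseudo-exons about zero. Cross-validate the cutoffs, beginning with enhancer scores above +0.14 and silencer scores below −0.22. Segments overlapping antisense Alu elements need Alu pseudo-exons as their reference, because unspliced copies also give exon-like silencer scores.

To obtain one ordering, he can try logistic regression on both contrasts plus splice-site strength. That combination is unproven, so he should compare it with his original score on held-out controls. Discrimination will be moderate, and young or seldom-included exons may score weakly, so a low rank does not exclude splicing.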